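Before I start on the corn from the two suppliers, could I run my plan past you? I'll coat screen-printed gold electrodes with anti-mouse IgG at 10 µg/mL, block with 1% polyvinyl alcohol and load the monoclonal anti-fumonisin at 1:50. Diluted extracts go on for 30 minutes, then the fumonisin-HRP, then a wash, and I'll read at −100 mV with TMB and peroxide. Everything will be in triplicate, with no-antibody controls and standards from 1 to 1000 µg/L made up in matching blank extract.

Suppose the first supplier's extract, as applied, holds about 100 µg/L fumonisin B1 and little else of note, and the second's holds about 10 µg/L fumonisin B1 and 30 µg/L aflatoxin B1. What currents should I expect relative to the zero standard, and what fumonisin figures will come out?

Both should give smaller reduction currents than the zero standard, with the first supplier's clearly the smaller, and they should read back as about 100 and 10 µg/L fumonisin in the extracts as applied.

Fumonisin occupies antibody sites before the conjugate arrives, so more fumonisin leaves less HRP bound and less oxidised TMB to reduce at −100 mV. The response is sigmoidal against log concentration, so the currents won't differ tenfold. Their exact percentages of the zero signal depend on your antibody, but each should match the corresponding standard.

Could the aflatoxin inflate the second result? It would have to bind the monoclonal, and a rigid, fused-ring coumarin looks nothing like fumonisin's long aminopolyol chain with its tricarballylic esters. A threefold excess by mass won't matter, and it is washed away before the enzyme reading. Your matched standards cover the corn matrix.

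So I'd go ahead, and apply your extraction and dilution factors to convert those figures to µg/kg of corn.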